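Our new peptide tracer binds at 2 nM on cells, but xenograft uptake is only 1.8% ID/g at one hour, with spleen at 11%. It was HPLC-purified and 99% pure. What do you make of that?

My best bet is colloid or aggregates in the injected dose. High spleen uptake suggests particles, which can form after purification and escape HPLC detection by sticking to the column. High liver uptake would support that.

I'd consider these causes in order:

1. The peptide aggregated during concentration or formulation, or a radiometal, if you use one, formed colloid. Check the actual injectate by iTLC, HPLC activity recovery and counting before and after a hard spin. Avoid drying it down, formulate with 0.05% Tween 80 and up to 10% ethanol, and remove metal colloid on a C18 cartridge.

2. The spleen expresses the target, which is plausible for immune or vascular receptors. HPLC may have removed the unlabeled peptide that would occupy that sink. Adding a little back may improve tumor uptake, while too much competes in the tumor itself.

3. The tumor has a separate problem, such as rapid tracer breakdown, saturation or low expression. Check plasma at 5 and 15 minutes and stain a tumor section, then stabilize the peptide, lower the mass or change models accordingly.

Do the bench checks first, then inject about 50 pmol of freshly formulated tracer, with and without at least a 100-fold excess of cold peptide, in three or four mice each. Spleen uptake that blocks indicates binding, while uptake that disappears with reformulation indicates particles. If it blocks, compare roughly 10, 50 and 250 pmol of total peptide, since the best mass varies with tracer and model. If neither blocking nor reformulation helps, measure logD and consider a more hydrophilic, less cationic linker.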